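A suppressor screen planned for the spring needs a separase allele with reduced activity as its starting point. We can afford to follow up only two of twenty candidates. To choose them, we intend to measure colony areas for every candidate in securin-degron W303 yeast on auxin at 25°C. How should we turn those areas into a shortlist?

Colony area reflects how far separase activity lies from what cells tolerate. Lowering activity shrinks colonies when there is too little and can enlarge them when there is too much. Treating the degron as a null suggests picking the smallest, but these depleted cells have too much, so you would probably select stronger alleles.

A known increase reveals which side your strain occupies. Therefore compare extra wild-type ESP1 with empty vector, with and without auxin. If it shrinks colonies only on auxin, shortlist the two candidates that most clearly outgrow the wild-type control there.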